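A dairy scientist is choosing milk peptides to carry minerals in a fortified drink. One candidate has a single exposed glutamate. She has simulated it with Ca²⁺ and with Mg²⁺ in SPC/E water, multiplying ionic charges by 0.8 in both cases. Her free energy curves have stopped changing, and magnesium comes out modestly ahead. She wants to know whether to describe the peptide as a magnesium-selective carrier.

A quick reading would credit the peptide with a preference that the force field may have created.

**1. Why do stable curves fail to settle the matter?**

They show only that sampling has settled for the chosen model. Oxygen-bound calcium seems to keep more of its charge than magnesium does. Reducing both to 80 percent can therefore leave calcium too weakly bound while treating magnesium acceptably. Expect a false lead of about 3 kJ/mol at a lone carboxylate.

**2. How should she obtain a fair comparison?**

She should calibrate each metal independently against acetate, trying 0.85 for calcium and 0.80 for magnesium. Acetate takes the same factor as its metal, and each system must remain neutral.

Her well-tempered metadynamics should bias both metal–carboxyl carbon distance and water coordination, with switching radii giving seven bulk waters for calcium and six for magnesium. From the reweighted bound and unbound populations, she calculates

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

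Vu denotes accessible unbound volume, and log₁₀γ ≈ −0.52z²√I for a species of charge z at low ionic strength I. She should try cutoffs beyond 0.4 nm, because experiments may count solvent-shared pairs.

She then tunes the factors until calcium falls between −6.8 and −2.5 kJ/mol and magnesium between −7.3 and −3.4, keeping their oxygen distances near 0.23 and 0.21 nm.

**3. When could she call the peptide selective?**

She must rerun it with those parameters, adding a second conformation if its backbone is restrained, and find a preference clearly larger than acetate's. She should publish both values. A margin of a kilojoule or two per mole is inconclusive, given the broad experimental ranges. Because 0.85 has support only from acetate, titrating the real peptide with each metal would be a useful check.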